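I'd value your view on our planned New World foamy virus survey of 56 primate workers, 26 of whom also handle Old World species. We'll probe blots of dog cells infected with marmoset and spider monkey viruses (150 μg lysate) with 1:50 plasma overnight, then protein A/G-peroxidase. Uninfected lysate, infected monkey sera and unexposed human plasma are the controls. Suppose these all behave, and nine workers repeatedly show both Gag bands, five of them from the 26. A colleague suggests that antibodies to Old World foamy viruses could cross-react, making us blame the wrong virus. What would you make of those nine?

Let's start with what makes a band. Protein A/G reports antibody bound to something at that position on the blot. Concentrated plasma and a heavy lysate load could give background, including antibodies to dog proteins. But we have a reproducible Gag doublet, with clean uninfected lysate and negative unexposed plasma, so nonspecific binding is a poor explanation.

Now we take your colleague's suggestion. Old World foamy viruses do infect handlers, and the antibodies could recognize shared epitopes. Both bands would then appear, since they are forms of the same protein. However, Gag is highly divergent between Old and New World viruses, and serological cross-recognition is generally poor, which is why these surveys need New World antigens.

Suppose there were no New World antibodies at all. We would expect the positives to cluster among the 26 who handle Old World species, with essentially none among the other 30. Instead we have five of 26, or 19%, and four of 30, or 13%. These numbers are too small to exclude some contribution, but for cross-reaction to explain everything, we would need unrecognized Old World exposure in all four, plus strong recognition of a divergent Gag. That is unlikely. We can check their work histories and test the nine against Old World antigen, using competition with each lysate for anyone who reacts to both.

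Finally, we should ask what antibody establishes. It records an immune response, which could follow persistent infection, a cleared infection or repeated antigen exposure. The blot cannot separate these.

We would read the nine, about 16% of the workers, as most likely having real antibodies to New World foamy virus, with the clearest attribution in the four who don't handle Old World species. We should report them as seropositive, and reserve any claim of persistent infection for PCR and sequencing of blood cell DNA.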